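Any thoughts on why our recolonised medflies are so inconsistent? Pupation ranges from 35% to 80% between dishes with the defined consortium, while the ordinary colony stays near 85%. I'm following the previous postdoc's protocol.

My best bet is that the dishes get different live doses or strain proportions, since your best ones show that the consortium can work. Grow the strains separately from frozen stocks, harvest at a consistent growth phase, and mix using optical densities calibrated to colony counts. Use one master mix, resuspend it between dishes, and plate some to confirm the dose.

Next is egg damage from sterilisation, which makes hatch and larval density uneven. Time the bleach exactly, rinse well, and distribute equal numbers from one pooled, age-matched batch. After that come diet drying and contamination, so weigh the portions, randomise shelf positions and include uninoculated dishes as sterility checks.

Look at your existing records first. Variation mainly between runs implicates cultures or egg batches, while variation within runs suggests dispensing or dish conditions. Then run five or six dishes per group, scoring hatch separately from pupation and plating a few larvae from each. Poor hatch points to egg treatment, and low counts or unfamiliar colonies point to the microbes.

Include sterilised eggs given colony gut homogenate, and untreated eggs on the same sterile diet. If both do consistently well, revisit the consortium's dose and membership. If both vary, suspect the diet or dishes. It's also worth asking the postdoc what never got written down.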